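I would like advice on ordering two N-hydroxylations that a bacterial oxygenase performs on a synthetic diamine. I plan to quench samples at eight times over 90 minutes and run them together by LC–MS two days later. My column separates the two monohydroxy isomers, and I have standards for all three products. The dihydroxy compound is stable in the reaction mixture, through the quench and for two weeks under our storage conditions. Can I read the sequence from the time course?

Yes, you can. That reading becomes unsafe when the final product decays before it is measured. Dihydroxyarginine, for instance, is lost from quenched oxygenase supernatants over a week at room temperature while monohydroxy signal accumulates, most likely by chemical reversion. Your dihydroxy compound survives incubation, quenching and a much longer wait than you intend, so it contributes nothing to either monohydroxy peak.

Add an internal standard at the quench, prepare calibration curves in matching matrix, and include a zero-time sample and a reaction lacking enzyme. Inject in random order, then plot the concentrations of all three products against reaction time.

Look for an isomer that rises from the start and then levels off or declines as the dihydroxy compound builds up after a lag. An isomer that accumulates steadily may be a dead end, which you can test by offering each monohydroxy standard as substrate.

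There is no need for a separate series of aged samples. Run the batch on the second day as planned, and assign the sequence from those curves.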